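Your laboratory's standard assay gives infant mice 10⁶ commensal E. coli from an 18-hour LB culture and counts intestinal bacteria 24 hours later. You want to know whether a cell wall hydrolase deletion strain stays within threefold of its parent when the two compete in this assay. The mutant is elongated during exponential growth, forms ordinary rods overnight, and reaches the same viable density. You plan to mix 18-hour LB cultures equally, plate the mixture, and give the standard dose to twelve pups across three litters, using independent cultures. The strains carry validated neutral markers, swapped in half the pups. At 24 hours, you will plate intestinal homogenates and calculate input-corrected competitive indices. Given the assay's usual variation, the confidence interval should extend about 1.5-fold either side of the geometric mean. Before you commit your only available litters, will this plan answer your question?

The mutant's shape matters first at dosing, because elongated cells can give fewer colonies per unit of optical density and might survive the stomach differently. My inoculum, though, comes from 18-hour cultures, when the mutant forms ordinary rods at the parent's viable density. Equal volumes should deliver nearly equal numbers, and plating the mixture corrects whatever imbalance remains.

Once the bacteria resume growth in the intestine, the mutant may well elongate again. It could then be cleared faster, suffer more from bile, or pack more mass into each colony-forming unit. Would that mislead me? I am asking whether its viable count keeps within threefold of the parent's in this assay, so any such shortfall belongs in the answer. It would complicate a claim about biomass or about why the hydrolase matters, but I am making neither. Both strains also share each homogenate and dilution series, so ordinary losses in handling cancel in the ratio.

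The markers are validated as neutral, and swapping them would expose an unexpected cost or plating bias. Independent cultures keep one odd flask from deciding the outcome. Litters may differ in how heavily they are colonized, but each pup carries its own parental comparison, which removes much of that variation, and three litters let me see whether the ratios broadly agree.

That leaves precision. With an interval extending 1.5-fold either way, a geometric mean index between 0.5 and 2 keeps the whole interval within threefold. A mean below about 0.22 or above 4.5 puts it wholly outside. Between those zones I would have to call the result unresolved, and the zones of doubt would widen if the mutant proved unusually variable. Any experiment of this size will struggle near its boundary, and this one has ample room to recognize either a nearly normal competitor or a badly impaired one.

I am reasonably confident that the plan will answer my question, and changing the growth phase or sampling time would answer a different one. I will commit the litters as planned.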